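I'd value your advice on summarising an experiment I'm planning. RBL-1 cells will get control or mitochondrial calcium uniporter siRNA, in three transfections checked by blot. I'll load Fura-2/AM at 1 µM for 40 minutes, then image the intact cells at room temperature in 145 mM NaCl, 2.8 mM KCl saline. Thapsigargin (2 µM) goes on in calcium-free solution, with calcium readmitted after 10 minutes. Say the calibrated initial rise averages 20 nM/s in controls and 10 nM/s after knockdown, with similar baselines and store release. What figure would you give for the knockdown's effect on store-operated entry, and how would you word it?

I'd give it as a 50% reduction, worded like this: "Knockdown of the mitochondrial calcium uniporter reduced the initial rate of store-operated calcium entry, measured as the Fura-2 calcium rise on readmission, by about 50%, from 20 to 10 nM/s, with similar resting calcium and store release." Add the spread across your three transfections, treating each as one replicate.

The arithmetic is just (20 − 10)/20, and the initial slope is the right thing to compare, since the later plateau depends more on calcium clearance. Similar store release suggests both groups received a comparable stimulus, and thapsigargin takes reuptake into the stores out of the comparison.

I do pause over the cells being unclamped. Could knockdown depolarise them and weaken the pull on calcium? RBL-1 cells have a prominent inward-rectifier potassium conductance, which in 2.8 mM potassium tends to hold them at a strongly negative potential, and both groups are in the same saline. To halve influx through voltage alone, you'd need a depolarisation of roughly several tens of millivolts, specific to the knockdown, and nothing here points to that. Besides, your claim is about how much calcium enters intact cells. If voltage contributed a little, entry would still be reduced by the amount you measured. It would only affect a claim about channel gating or conductance, which that sentence doesn't make.

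Could the slower rise just reflect altered mitochondrial buffering of the signal? That goes the wrong way, because removing a calcium sink would make the cytosolic rise faster for the same influx. A slower rise fits with less entry, as you'd expect if mitochondria normally limit calcium-dependent inactivation of the channels.

So I'd be comfortable saying that knockdown roughly halved store-operated entry.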